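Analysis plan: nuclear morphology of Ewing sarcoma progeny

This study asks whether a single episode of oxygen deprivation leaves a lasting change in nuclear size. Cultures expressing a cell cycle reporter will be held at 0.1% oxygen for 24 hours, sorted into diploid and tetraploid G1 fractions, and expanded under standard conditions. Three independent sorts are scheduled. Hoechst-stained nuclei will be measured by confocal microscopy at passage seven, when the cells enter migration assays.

The reference will be passage-matched diploids sorted from a never-exposed sister culture. Exposed diploids will be analyzed as a treatment group, because their nuclei may enlarge during expansion until they resemble those of the tetraploids. Normalizing to them could make a lasting change appear absent.

Both fractions from each culture, plus parental cells, will be measured after sorting and at passages two, four, and seven. Each nucleus will be scored as log2(area / reference median). Histograms will share bins chosen from the pooled scores. For each sort, we will report median ratios and the proportion of nuclei exceeding the reference's 95th percentile.

We will verify that the reference is stable. Should the exposed fractions converge, their earlier values will identify which one moved, and convergence alone will not be read as reversion or sorting failure. Post-sort purity checks, chromosome counts at passage seven, and agreement between sorts will help distinguish conversion from tetraploid outgrowth. Migration results will be labeled by exposure and passage.

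Because support for this drift comes from one cell line, we will treat it as a possibility to test.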